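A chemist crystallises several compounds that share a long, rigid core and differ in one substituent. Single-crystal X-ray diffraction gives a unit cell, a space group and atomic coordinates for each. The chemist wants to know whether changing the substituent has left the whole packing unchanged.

A crystal is built by repetition, so a subset of its molecules, such as every second one, can itself repeat in three dimensions. XPac searches for shared periodic arrangements, called constructs. It can therefore report a 3-D construct with half the crystal unmatched. Its dissimilarity index covers only matched molecules and cannot reveal the omission. The first requirement follows: run XPac on corresponding core atoms and confirm that the construct includes every molecule.

Skipped molecules are neighbours of matched ones, so overlaying a finite cluster exposes them. Mercury's Crystal Packing Similarity tool does this. However, with long or flat molecules, its default 15 can all lie in one double layer, and will then match however those layers stack. Hence the second requirement: overlay 20 to 30 molecules, allowing molecular differences and starting at tolerances of 20% and 20°. View the cluster and enlarge it until it reaches beyond a double layer.

Since the tests fail differently, claim isostructurality only when both match completely. Otherwise, describe the shared part and how the rest differs.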